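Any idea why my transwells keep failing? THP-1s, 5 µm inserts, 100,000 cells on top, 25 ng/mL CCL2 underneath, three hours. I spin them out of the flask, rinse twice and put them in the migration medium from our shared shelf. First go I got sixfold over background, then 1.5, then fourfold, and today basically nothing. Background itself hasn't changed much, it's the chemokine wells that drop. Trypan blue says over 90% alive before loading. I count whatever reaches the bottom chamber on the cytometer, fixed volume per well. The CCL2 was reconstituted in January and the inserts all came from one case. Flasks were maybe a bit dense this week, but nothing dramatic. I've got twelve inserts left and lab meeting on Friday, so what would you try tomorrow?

I'd first suspect that you're losing active CCL2, so make your own migration medium tomorrow using fresh RPMI with 0.5% BSA. These are the likely causes, in order:

- The shared medium may lack carrier protein or vary between bottles. Without BSA, dilute CCL2 sticks unpredictably to plastic.
- The January stock may have suffered from refrigeration or repeated thawing. Use a new vial or borrow a proven aliquot.
- Dense THP-1s can respond poorly despite good viability. Split some today to about 300,000 per mL.

Run six conditions in duplicate, keeping 25 ng/mL and three hours:

- Give the split cells fresh medium with no CCL2, January CCL2 or new CCL2 (six inserts).
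- Give the split cells shelf medium with January CCL2, prepared as usual (two inserts).
- Give the dense cells fresh medium with and without new CCL2 (four inserts).

If fresh medium beats shelf medium, blame the medium. New CCL2 beating old implicates the stock, and split cells beating dense ones implicates culture density. Dilute the chemokine just before use in low-binding tubes, and check for bubbles under each membrane.

If everything stays flat, stain for CCR2 and thaw an earlier passage. For Friday, plot each run as a percentage of input, using 100,000 cells placed directly in a spare well as the reference.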